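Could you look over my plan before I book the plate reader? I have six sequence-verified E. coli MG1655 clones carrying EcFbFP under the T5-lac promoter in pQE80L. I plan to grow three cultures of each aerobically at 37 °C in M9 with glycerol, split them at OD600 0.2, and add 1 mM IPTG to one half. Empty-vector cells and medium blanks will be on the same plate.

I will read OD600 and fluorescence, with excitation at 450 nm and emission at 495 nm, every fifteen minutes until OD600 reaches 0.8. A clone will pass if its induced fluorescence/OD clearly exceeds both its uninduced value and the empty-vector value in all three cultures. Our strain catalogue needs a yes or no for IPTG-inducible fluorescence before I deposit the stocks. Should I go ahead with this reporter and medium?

The main thing that could blur your answer is that EcFbFP is fairly dim and shares its wavelengths with the cell's own flavins. That would worry me with a weak promoter or a single chromosomal copy. You have a strong promoter on a multicopy plasmid, though, and your empty-vector cells measure that background directly. M9 also helps, because it lacks the fluorescent components of yeast extract that make LB troublesome here.

The host suits the construct. The T5 promoter is read by the ordinary E. coli polymerase, and pQE80L carries its own lacIq, so MG1655 needs nothing extra for expression or repression. Glycerol should not interfere with IPTG induction. You may see some leak without IPTG, but comparing halves of the same culture will still show whether induction adds signal.

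Timing looks comfortable too. Going from OD600 0.2 to 0.8 gives you two doublings, which should take a few hours in this medium. EcFbFP fluoresces once it folds and binds FMN, which the cells make themselves, so there is no slow maturation step to wait for, and it works in aerobic cultures. Full induction may slow growth and shift autofluorescence per OD a little, but I would expect that to be small beside the reporter signal, and you are asking for a clear difference in all three cultures.

I am confident that this will give the catalogue a sound yes or no. Go ahead with this reporter and medium, and book the reader.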